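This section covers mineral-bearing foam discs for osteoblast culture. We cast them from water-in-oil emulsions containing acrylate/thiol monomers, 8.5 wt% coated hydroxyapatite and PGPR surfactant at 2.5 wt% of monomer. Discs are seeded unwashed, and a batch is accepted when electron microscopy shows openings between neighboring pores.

A small surfactant dose can destabilize a particle emulsion if added first, yet leave pores sealed if added last.

1. Shake two of three water portions into the surfactant-free particle dispersion, so the particles can anchor. Avoid centrifugal mixing, which may not emulsify it.
2. Add PGPR diluted in an equal mass of the recipe's thiol, so it spreads readily.
3. Shake in the third portion, which probably supplies fresh interface for PGPR, and cure.
4. Image against equal-dose batches given PGPR first and last, because this order has not succeeded everywhere.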